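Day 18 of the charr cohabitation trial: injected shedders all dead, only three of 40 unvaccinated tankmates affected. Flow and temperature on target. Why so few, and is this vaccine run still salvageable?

Most likely your shedders died too quickly to pass on much infection, which is common when the injected dose is high. Check their death dates: a tight cluster within about three to five days supports that. Alternatively, the tankmate wave is only starting, as it can take several weeks in cold water. Less likely are too few shedders for your water exchange, or an isolate that transmits poorly in charr.

The run may be salvageable, so keep going. Culture the three affected fish and any retained shedders to confirm the cause. If those cases are recent and positive, they may seed a second wave, and I'd hold conditions steady until about day 28.

If it's still flat then, add fresh shedders equally to all tanks, at around 20% of the population and a tenfold lower dose so they shed for longer. Request the ethics amendment and reserve fish now, and report the two exposures separately. Your fallback is injecting the remaining vaccinates and controls, although prior exposure makes that supporting evidence only.

Three of 40 can't tell you whether the vaccine works, and you'd usually want about 60% of controls affected. A regulatory study would probably need repeating if you rechallenge. Before another run, pilot two shedder doses and stagger their introduction by a few days.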